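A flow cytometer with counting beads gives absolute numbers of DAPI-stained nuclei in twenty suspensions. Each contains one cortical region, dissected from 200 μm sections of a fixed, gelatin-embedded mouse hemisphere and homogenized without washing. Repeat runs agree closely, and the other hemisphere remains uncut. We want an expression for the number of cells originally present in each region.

A nucleus reaches the detector only after surviving sectioning, trimming and transfer. If region i originally holds Nᵢ nuclei and a fraction rᵢ survives, its measured count is cᵢ = rᵢNᵢ. Beads and repeat runs describe only the suspension, so neither reveals rᵢ.

Assume that all regions and cell types share one recovery, r. Summing gives Σcᵢ = rN, where N is the cortical total. Blade geometry predicts losing only a few percent, yet the whole workflow can bring r down to about 0.70-0.75, probably through many small losses.

To find r, dissect the opposite cortex whole, matching boundaries and white matter, and obtain its count T. Symmetry gives T ≈ N, so:

F = 1/r ≈ T / Σcᵢ, and Nᵢ ≈ Fcᵢ.

Apply each animal's F before averaging, and report it with the raw counts. Corrected counts necessarily sum to T, so check instead that F is consistent across animals and T agrees with independent counts. Lacking T, a similar workflow can borrow F ≈ 1.4, labelled as a thinly supported estimate until paired hemispheres confirm it.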